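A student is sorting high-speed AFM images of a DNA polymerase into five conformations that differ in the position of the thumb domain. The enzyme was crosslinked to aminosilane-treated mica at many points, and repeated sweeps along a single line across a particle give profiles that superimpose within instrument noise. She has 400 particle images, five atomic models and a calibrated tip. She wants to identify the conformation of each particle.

**1. Most people would first match each image to simulated images of the models. Is that suitable here?**

Yes. Static matching assumes that all the lines in a frame record one pose. Her enzyme is anchored at many points, and successive sweeps give the same profile, so the assumption holds. The outline reflects the molecule and the tip, both of which her templates include.

**2. When would she need something else?**

She would need it if the enzyme slid or swiveled from one scan line to the next, as it might on a single flexible tether. The rows would then be out of register. Since all pixels count equally, a wrong conformation could win by fitting the uneven border, even with the correct tip and a narrow tilt range. She would then simulate images with fresh pose jitter on each line, train a classifier and denoiser, and fit orientation after choosing the state. Her superimposable profiles show that there is no such motion to correct.

**3. How should she carry out the assignment?**

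First, she should level each image, set the background to zero, and center and crop the particle. Second, she should render all five models at her pixel size with the calibrated tip, covering in-plane rotations and plausible resting orientations. Third, she should slide each template over the image and calculate the correlation, r = Σab / √(Σa² × Σb²), where a and b are the measured and simulated pixel heights after subtracting their respective means. Fourth, she should take the model and pose with the largest r, flagging near ties. Fifth, she should test the procedure on simulated particles with known labels, new orientations and her instrument's noise level, pooling conformations that it mixes up. Finally, she should examine difference images to confirm that the winning model accounts for the thumb.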